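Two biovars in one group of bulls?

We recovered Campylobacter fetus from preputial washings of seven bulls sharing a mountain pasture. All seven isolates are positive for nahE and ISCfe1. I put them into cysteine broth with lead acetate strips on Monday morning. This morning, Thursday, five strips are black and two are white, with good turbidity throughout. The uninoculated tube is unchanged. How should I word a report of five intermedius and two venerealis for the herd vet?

Tell the vet about the infection today, but hold those two biovar results until Saturday. Roughly one intermedius isolate in five produces H₂S too slowly to mark the paper within 72 hours, however turbid the broth. Where intermedius strongly predominates, it can account for half of the day-three negatives, so you may have only one biovar.

Keep both tubes and the blank in a sealed container, microaerobic at 37 °C, and look again at five days. Most slow producers will have appeared by then. If a strip has blackened and the blank is clean, that isolate is intermedius.

For anything still white, run the L-cysteine transporter PCR. A 310 bp band means venerealis. A 714 bp band means intermedius and outweighs the strip, although you should list both findings. You could also run it today and save the weekend trip. If you have no access to it, write "presumptive biovar venerealis, lead acetate negative at five days".

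The longer incubation has had little validation, so compare your readings with PCR when you can.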